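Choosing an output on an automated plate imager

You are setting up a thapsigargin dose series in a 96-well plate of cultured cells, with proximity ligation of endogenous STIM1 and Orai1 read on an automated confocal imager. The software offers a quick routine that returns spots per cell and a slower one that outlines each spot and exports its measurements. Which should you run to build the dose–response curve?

Run the slower routine, and keep count, area and intensity. Emptying the stores can yield larger STIM1–Orai1 spots with no measurable gain in number, so the quick routine could draw a flat curve from responding cells. The evidence for flat counts is slim, and other labs see counts increase. That disagreement is unexplained, so test your own setup.

Before the dose series, prepare a plate with vehicle, full-dose and single-antibody wells, preferably three times independently. Use equal amplification times and exposures that avoid saturation. As an untested starting point, apply one threshold per experiment and disable spot splitting and narrow size or roundness gates, which could break up or drop large objects. Divide each cell's summed spot area by its count to obtain mean area, and verify that small threshold changes leave the conclusion intact.

If every output stays flat, troubleshoot the drug, antibodies and saturation. Otherwise, report all three and fit the curve to whichever most consistently distinguished full dose from vehicle, even if that proves to be count.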